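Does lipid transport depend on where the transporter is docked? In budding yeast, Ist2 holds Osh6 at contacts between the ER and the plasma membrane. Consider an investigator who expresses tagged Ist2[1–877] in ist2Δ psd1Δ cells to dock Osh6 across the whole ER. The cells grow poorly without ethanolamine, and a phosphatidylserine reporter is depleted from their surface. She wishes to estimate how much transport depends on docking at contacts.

That estimate requires functional Ist2 in the new location. This truncation can instead mislocalize and apparently aggregate, so poor transport may simply reflect lost protein function. A substitute plasma membrane anchor rescues localization, suggesting that the disordered tail needs both ends attached, but it also restores tethering. Pilot grafts of residues 704–761 onto a well-behaved ER protein, with a spacer, although this design is untested. Because findings vary among laboratories, image each construct against full-length Ist2 and an ER marker. Measure transport only after confirming a nuclear ring and Osh6 recruitment.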